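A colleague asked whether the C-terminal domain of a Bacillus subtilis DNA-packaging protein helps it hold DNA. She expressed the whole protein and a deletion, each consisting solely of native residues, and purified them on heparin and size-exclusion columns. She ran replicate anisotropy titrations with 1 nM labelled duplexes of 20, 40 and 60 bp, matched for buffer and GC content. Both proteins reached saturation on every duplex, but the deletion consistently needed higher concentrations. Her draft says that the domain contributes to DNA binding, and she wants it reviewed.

Her reading is sound, and the ordinary comparison of affinities is all it needs.

Deletion experiments can mislead when the proteins are fusions. A tag may obstruct a secondary binding surface with little effect on the whole protein, then cripple a truncation that relies on that surface. Her proteins contain only native residues, so there is no tag to obstruct anything. Making fusions at either end would add nothing to this claim. Her probes also span several lengths and agree on the direction of the effect.

She can finish the analysis in the usual way.

1. Fit each titration to A = A0 + (Amax − A0) × P/(KD + P), where A is anisotropy, A0 and Amax are the free and bound values, and P is protein concentration. If KD approaches the probe concentration, use the quadratic binding equation instead. Inspect the residuals to confirm that the model suits the curves.
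2. At each length, calculate R = KD(deletion)/KD(whole protein). A value above one means that removing the domain weakens binding.
3. Estimate the uncertainty from the replicates. The standard error of ln R is the square root of the sum of the squared standard errors of the two mean ln KD values. State whether the replicates were repeated titrations or separate preparations.
4. Report the three ratios separately, because the size of a domain's contribution can depend on how much DNA is available.
5. Look over the size-exclusion traces for signs of altered oligomerization, and confirm any suspected change by light scattering. A domain can support binding by holding subunits together, so weaker binding alone does not show that it touches DNA.

The word "contributes" is right, because the deletion still binds every duplex. "Required" would overstate the data. She should add the ratios and their uncertainties and keep the conclusion as written.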